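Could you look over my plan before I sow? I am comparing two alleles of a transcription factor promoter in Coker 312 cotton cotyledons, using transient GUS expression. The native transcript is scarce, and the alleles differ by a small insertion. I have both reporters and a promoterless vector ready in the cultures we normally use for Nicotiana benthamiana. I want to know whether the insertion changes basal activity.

Check what those cultures are, because GV3101, the usual tobacco strain, could leave both alleles indistinguishable from background. Transform all three plasmids into LBA4404. In cotton cotyledons, expect GV3101 to deliver only about a tenth of its signal, and EHA105 about a quarter. These estimates are tentative, so confirm the gain with one allele.

Next, inspect the insertion for wound or defense motifs. LBA4404 raises wound-responsive transcription, as does Silwet L-77, and either could create an apparent basal difference. If such motifs are present, compare the alleles in EHA105 with 0.01% Tween 20.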